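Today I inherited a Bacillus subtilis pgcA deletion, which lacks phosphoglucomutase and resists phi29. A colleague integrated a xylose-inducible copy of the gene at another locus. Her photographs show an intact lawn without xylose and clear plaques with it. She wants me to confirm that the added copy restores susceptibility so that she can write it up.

Plates like these arise when the induced gene works, but they could also arise if xylose itself relieves the metabolic defect. Neither a pathway map without a bypass nor an assay showing no recovery of wall glucose would exclude that. I don't know whether xylose does this here. I will titer phi29 on wild type, the mutant with an empty cassette and the complemented mutant, each with and without xylose. Only sensitivity beyond that of the empty-cassette mutant on xylose counts for pgcA. If they are equally sensitive, I will switch to the native promoter.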